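When two routes lead to one result, blocking either can make it seem that the blocked route never mattered.

Plant biologists track a mobile RNA by the pale patches it causes around the leaf veins that make it. Mutants with impaired passage between cells can still develop the patches, probably because the RNA has other ways through, including the sap.

Bacteriologists test iron uptake by growing cells on the iron-binding protein transferrin. Unless free iron is mopped up stringently, mutants without the transferrin receptor thrive, probably on escaped iron taken in by another transporter. Neither pallor nor growth tells the observer which route was used.

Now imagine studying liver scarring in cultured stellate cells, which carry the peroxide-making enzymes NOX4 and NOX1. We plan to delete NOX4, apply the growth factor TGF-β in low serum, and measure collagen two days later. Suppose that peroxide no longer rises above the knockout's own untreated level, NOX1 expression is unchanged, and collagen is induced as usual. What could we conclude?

Collagen is as silent about its origins as a pale leaf or a bacterial colony, and NOX1 offers a second way to it. Announcing that these enzymes are unnecessary could miss nearly all of their contribution. We could say only that losing NOX4 was insufficient to block the response.

Peroxide may have stopped rising while remaining high. NOX4-deficient cells can make more at rest, through NOX1, whose abundance stays constant as a shared helper subunit, p22phox, increases. Whether that increase drives the activity is unproven, and other laboratories' results are mixed, so each culture needs checking.

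Compare peroxide per milligram of protein per hour in normal and knockout cells, treated and untreated. Measure p22phox and the other helpers. Then suppress NOX1 temporarily with small interfering RNA. If peroxide and collagen induction both fall, confirm with single and combined knockdowns in unedited cells before calling the enzymes redundant.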